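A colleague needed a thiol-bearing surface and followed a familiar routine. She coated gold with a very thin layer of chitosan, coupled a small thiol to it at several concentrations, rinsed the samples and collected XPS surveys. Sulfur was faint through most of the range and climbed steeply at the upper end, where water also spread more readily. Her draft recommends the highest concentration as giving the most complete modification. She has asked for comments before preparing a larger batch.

That climb could mark coating loss, because surplus thiol appears to push chitosan aside and attach to gold. Better wetting cannot exclude this. She should first compare dry thickness and Au 4f with a buffer-only sample, discarding conditions where the film thins and gold rises. Gold-bound sulfur near 162 eV also disqualifies a condition, but it shows up after damage starts, so its absence is insufficient. Among intact films, she should multiply total sulfur by the S 2p area fraction near 164 eV and recommend the lowest concentration where that product levels off.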